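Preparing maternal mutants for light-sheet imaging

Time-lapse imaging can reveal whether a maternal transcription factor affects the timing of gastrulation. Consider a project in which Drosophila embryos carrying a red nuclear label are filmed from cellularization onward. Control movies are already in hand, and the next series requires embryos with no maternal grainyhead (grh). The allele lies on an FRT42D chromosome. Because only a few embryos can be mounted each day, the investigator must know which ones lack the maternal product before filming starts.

An egg's early fluorescence reflects the germline that built it, whichever chromosome the egg inherits. A grh/ubi-GFP germline therefore makes only green eggs, while a homozygous grh clone makes dark ones.

This distinction replaces the customary ovoD selection, which cannot work with the common 2R stock because that chromosome is lethal in combination with grh alleles. An insertion in grh is the likely, but unconfirmed, explanation.

Generate hsFLP/+; FRT42D grh/FRT42D ubi-GFP females that also carry the red label, warming them as larvae to 37°C for an hour or two on each of two consecutive days. Mate them to males with no GFP, inspect their embryos in the green channel, and mount only the dark ones. Unshocked sisters should produce essentially none. Even shocked females lay mostly green eggs, so allow time for sorting.

If the fathers are grh/CyO, ftz-lacZ, staining after filming may not reveal zygotic genotype, because the reporter can be undetectable when maternal grh is absent. Trust a paternal marker only after confirming that it labels about half the dark embryos.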